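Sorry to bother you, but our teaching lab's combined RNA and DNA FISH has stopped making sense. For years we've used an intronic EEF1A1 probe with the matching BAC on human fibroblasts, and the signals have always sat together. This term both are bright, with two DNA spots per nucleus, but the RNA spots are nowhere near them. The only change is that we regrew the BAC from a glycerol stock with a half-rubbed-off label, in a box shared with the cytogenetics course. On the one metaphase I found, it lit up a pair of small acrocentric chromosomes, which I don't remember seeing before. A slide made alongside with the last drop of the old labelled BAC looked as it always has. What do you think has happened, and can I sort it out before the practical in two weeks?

You have almost certainly regrown the wrong BAC. EEF1A1 is on the long arm of chromosome 6, whereas small acrocentrics are 21 or 22, so you probably picked up a cytogenetics clone. The old probe working alongside clears your cells, RNA probe and protocol.

Two weeks should be enough. Order the correct clone today as insurance, using the ID in your records. Meanwhile, streak any plausible stocks on the appropriate antibiotic (usually 12.5 µg/ml chloramphenicol) and test several single colonies by PCR. Use primers in an EEF1A1 intron or unique flanking sequence, because its many processed pseudogenes make exonic primers less specific, and include human genomic DNA as a positive control. Any leftover unlabelled DNA from the old prep could also be labelled directly.

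Growing, prepping and nick translating a positive colony takes three or four days. Run one combined slide before the class to confirm that the signals sit together again, then freeze two clearly labelled stocks in your own box.

If the right clone doesn't turn up in time, photograph the good slide now for the students to score. Keep the wrong probe too, as it makes a nice negative control for colocalization.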